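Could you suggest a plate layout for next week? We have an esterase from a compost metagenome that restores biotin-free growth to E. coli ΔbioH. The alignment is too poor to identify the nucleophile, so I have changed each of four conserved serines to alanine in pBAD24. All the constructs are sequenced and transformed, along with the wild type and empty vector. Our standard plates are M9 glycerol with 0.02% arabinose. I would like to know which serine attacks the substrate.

Make your call on plates without arabinose. Your standard dose raises expression roughly fiftyfold, and a cell needs only a few hundred biotin molecules, so even the nucleophile mutant might grow on it.

Prepare M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids and ampicillin, then streak all six strains on three versions:

- Plate A contains 0.1 U/mL avidin to capture contaminating biotin.
- Plate B contains the same avidin plus 0.02% arabinose to expose residual activity.
- Plate C contains biotin and no avidin, and everything should grow on it.

Score A if the wild type grows well there and the vector does not. Should the wild type struggle, find the smallest arabinose dose that supports it.

Your candidate is the mutant that fails on A. Growth on B is fully compatible with its having lost the nucleophile. That rescue is documented for just one enzyme, so yours may fail on B too.

Finally, since instability can produce either pattern, purify the candidate, check its folding, and assay it beside the wild type from 3 to 100 nM.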